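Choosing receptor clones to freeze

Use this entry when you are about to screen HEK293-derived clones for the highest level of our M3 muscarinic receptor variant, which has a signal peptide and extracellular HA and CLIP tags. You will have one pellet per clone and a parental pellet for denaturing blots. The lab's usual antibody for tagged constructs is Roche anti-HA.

These cells process the receptor into a major, mature, N-glycosylated form near 110 kDa, leaving a lesser form that runs faster.

1. Heat lysates at 60–65 °C in reducing sample buffer, which suits this receptor.
2. Probe with NEB anti-SNAP antiserum, because it recognizes CLIP on both forms. Roche anti-HA sees only the lesser one and could misrank clones.
3. Ignore bands shared with parental cells, since they are nonspecific.
4. Confirm linearity by dilution, because saturation hides differences. Then try ranking by both background-subtracted bands, summed and divided by the loading signal.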